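Dear student,

An inhibitor often disturbs the process next door to its target, and we then hold the target responsible for both effects. Plant scientists give leaves streptomycin to prevent repair of their photosynthetic machinery, yet it also makes a protective pigment linger, possibly as an indirect response. They have to measure that pigment separately to see it. This brings me to your proposal.

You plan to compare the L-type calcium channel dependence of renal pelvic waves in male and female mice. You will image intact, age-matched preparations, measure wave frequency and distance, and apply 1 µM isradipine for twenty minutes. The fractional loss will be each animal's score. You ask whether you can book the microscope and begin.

Your score treats everything one drug removes as the work of one channel type. If a neighbour helps and is also inhibited, the score comes out too high. Your counterpart to the pigment is T-type current, which isradipine can block too. Both sexes could look wholly L-type dependent, concealing any real difference.

Please widen the design first. In this tissue, your dose of isradipine extinguishes detectable waves, but an equal dose of nicardipine hardly alters their frequency or distance. Switching drugs won't settle matters, since resistance may reflect the less sensitive L-type channel Cav1.3, just as abolition may involve T-type block. Neither has been tested directly. In each sex, pilot three preparations apiece with isradipine, nicardipine, the T-type blocker TTA-A2 and vehicle. Cover 1 nM to 10 µM in tenfold steps, and compare the full curves between sexes.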